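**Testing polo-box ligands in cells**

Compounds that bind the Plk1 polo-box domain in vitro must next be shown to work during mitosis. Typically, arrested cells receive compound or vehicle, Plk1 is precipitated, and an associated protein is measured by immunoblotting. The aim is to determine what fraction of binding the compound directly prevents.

The choice of partner matters most. Cdk1-primed proteins such as BubR1 can drop by a third to over half without competition, nocodazole and okadaic acid notwithstanding, probably because Plk1 sustains Cdk1 activity.

Measure self-primed PBIP1/CENP-U instead. With R as its phosphorylated signal per unit of precipitated bait, apparent inhibition equals 1 − R(compound) / R(vehicle), provided input phosphorylation holds steady. In parallel, use a compound-resistant bait that retains phosphopeptide binding to expose indirect losses. Because laboratories report mixed outcomes, compare both partners on that bait in each new system.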